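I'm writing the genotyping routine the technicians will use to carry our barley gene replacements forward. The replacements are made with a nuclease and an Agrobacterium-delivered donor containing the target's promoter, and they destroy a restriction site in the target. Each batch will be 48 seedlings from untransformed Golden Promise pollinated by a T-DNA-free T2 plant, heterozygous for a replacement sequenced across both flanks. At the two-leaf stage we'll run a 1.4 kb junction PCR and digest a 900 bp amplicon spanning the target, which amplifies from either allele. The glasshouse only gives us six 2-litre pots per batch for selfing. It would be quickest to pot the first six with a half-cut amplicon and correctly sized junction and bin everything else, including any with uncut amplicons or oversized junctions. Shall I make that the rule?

The main question is whether the discarded plants could contain something worth keeping. Each true cross receives a wild-type allele from Golden Promise and has an even chance of receiving the replacement. About 24 of 48 seedlings should therefore qualify, comfortably more than six. Accidental maternal selfs would give fully cut amplicons and no junction product, so the rule excludes them.

Agrobacterium delivery can leave donor copies elsewhere, and a donor carrying the promoter might express from such a site and mimic a replacement. Here, however, selection is by DNA, and the parent is T-DNA-free with both flanks sequenced. That leaves little reason to suspect an ectopic copy or a one-sided event. With the nuclease gone, there is also no expected source of new editing or conversion of the maternal allele.

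An entirely uncut amplicon consequently cannot be read as a useful homozygote. Failed digestion, a sample mix-up or dropout of the maternal allele is much more likely. Oversized junctions could merit investigation among primary transformants, where donor concatemers and partial repairs arise, but this cross only transmits an already characterised allele. Such a band would be either an artefact or something other than the wanted replacement, and neither deserves a pot.

The PCR itself can affect the digest, because strands from the two alleles reanneal into heteroduplexes that generally resist cutting. True heterozygotes may thus look more than half uncut, so “half-cut” should mean that both cut and uncut bands are present. Incomplete digestion could make a wild type look similar, but that plant would still fail the junction PCR.

Yes, the rule is sound, with high confidence. Pot the first six showing cut and uncut bands plus the 1.4 kb junction, and bin the rest.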